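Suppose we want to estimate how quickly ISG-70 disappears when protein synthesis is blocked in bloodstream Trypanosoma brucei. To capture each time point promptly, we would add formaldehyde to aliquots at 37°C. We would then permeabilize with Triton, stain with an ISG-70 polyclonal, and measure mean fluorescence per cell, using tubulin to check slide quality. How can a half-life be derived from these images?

ISG-70 lies beneath the VSG coat, and direct 37°C fixation leaves it undetectable even with Triton. Tubulin and VSG still stain, so neither would expose the failure.

Write the fluorescence as F(t) = B + cN(t), where B is background, N is protein abundance and c is signal per molecule after preparation. We assume that c is constant across samples and that decay is first order. Then:

ln[F(t) − B] = ln[cN(0)] − kt, and the half-life is ln(2)/k.

The slope is independent of c, which makes any consistent fixation seem adequate. However, warm fixation brings c close to zero. Even the first sample then sits at background, leaving only noise to fit.

To obtain a usable c, quench each aliquot in five volumes of ice-cold buffer and pellet for 2 minutes at 11,000 g and 4°C. Resuspend cold, add an equal volume of cold 6% paraformaldehyde, and allow 10 minutes at 0°C. Wash twice, then block, stain and image all samples identically. Fit the half-life to this cold-prepared series.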